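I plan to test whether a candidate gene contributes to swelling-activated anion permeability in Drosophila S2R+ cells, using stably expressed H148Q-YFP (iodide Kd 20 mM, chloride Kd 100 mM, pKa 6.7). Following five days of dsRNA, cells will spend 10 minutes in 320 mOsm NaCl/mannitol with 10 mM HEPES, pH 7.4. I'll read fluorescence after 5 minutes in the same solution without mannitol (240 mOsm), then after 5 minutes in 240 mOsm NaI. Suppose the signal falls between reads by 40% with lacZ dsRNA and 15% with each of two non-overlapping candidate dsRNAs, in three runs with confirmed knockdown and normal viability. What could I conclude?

I first want to know what changes between the reads besides iodide. With a pKa of 6.7, this indicator would report any acidification caused by swelling. However, both reads are at 240 mOsm in the same buffer, and the first follows five minutes of swelling, so the initial pH shift and dilution are already in the baseline. Only continued drift that differs between the groups would fail to cancel.

How much would I need? Controls retain 60% of their signal and knockdowns 85%, a ratio of about 0.7. Starting near pH 7.2, controls would have to acidify by roughly 0.4 units more than knockdowns, specifically during the second interval. That seems unlikely with osmolarity and external pH unchanged.

I also wonder whether knockdown alters starting chloride or pH, and hence sensitivity to iodide, which normalising would not remove. With a Kd of 20 mM, the two quenches correspond to roughly 13 and 3.5 mM intracellular iodide, ignoring chloride. Equal entry would therefore require nearly a fourfold difference in apparent affinity. Even raising chloride from 20 to 60 mM changes that affinity by only about a third, and a modest resting pH difference also falls well short. Reduced iodide entry explains the result much more easily.

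Finally, some entry could occur through a resting pathway. To explain the whole effect, though, that pathway would have to carry most of the iodide uptake in swollen cells. A 25% drop in osmolarity should engage the substantial swelling-activated conductance of these cells, so I think that less likely. A matched 320 mOsm NaI condition would measure the resting share.

I would conclude that the candidate contributes to anion permeability in swollen S2R+ cells, most likely through the swelling-activated pathway, with two non-overlapping dsRNAs making an off-target effect improbable. The result does not distinguish a channel subunit from a regulator, and the endpoint quenches are not proportional measures of conductance.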